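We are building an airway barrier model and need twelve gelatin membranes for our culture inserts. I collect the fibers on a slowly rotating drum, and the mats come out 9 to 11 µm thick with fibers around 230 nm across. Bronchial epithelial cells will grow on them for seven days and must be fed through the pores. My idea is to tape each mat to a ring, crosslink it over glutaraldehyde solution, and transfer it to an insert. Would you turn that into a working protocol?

Replace the ring with a thick, dissolvable underlayer of polyvinylpyrrolidone (PVP) fibers. A ring cannot stop chamber humidity from fusing gelatin, and gentler crosslinking is unlikely to last seven days.

1. Spin 10% w/v PVP (1.3 MDa) in ethanol at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity, to about 175 µm.
2. Deposit your gelatin directly onto it, and store the stack in a desiccator.
3. Working in a hood, enclose the whole stack over 25% glutaraldehyde for 90 minutes at room temperature.
4. Clamp it dry, with gelatin on the seeding side. The backing cracks if bent sharply and dissolves in water or ethanol.
5. Immerse to remove the PVP, quench for four hours in 2 M glycine, wash twice in buffered saline, and equilibrate in medium.

Image both faces of a spare after step 3. Expect a film below and unthickened fibers above, because the PVP apparently soaks up moisture without engulfing the gelatin. Evidence for the size of this protection is lacking, so include a gelatin-only mat in your first batch.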